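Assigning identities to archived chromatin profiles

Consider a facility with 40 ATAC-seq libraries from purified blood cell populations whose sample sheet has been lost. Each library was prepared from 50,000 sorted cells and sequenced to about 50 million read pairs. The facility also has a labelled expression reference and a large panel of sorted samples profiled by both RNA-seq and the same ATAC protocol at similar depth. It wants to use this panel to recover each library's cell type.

The choice of features depends on how well each profile is sampled. When labels pass through paired data to individual cells, most peaks are undetected in each profile, and summing accessibility by gene can improve classification despite discarding distal enhancers. Here, each profile represents 50,000 cells and tens of millions of reads. Accessible sites are measured reliably in both the panel and the unknowns, so there is little sparsity for aggregation to relieve.

The usual peak analysis is therefore appropriate, and it retains distal elements that distinguish blood lineages well. Count fragments in one consensus peak set, remove weak peaks, normalize for library size and log-transform. Score the panel's RNA profiles against the expression reference. Fit a model suited to many correlated predictors, such as partial least squares, to predict those scores from the panel's variable peaks, tuning it on held-out samples. Apply it to the 40 libraries and assign each its highest-scoring type. Finally, confirm the assignments by inspecting coverage at known lineage loci.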